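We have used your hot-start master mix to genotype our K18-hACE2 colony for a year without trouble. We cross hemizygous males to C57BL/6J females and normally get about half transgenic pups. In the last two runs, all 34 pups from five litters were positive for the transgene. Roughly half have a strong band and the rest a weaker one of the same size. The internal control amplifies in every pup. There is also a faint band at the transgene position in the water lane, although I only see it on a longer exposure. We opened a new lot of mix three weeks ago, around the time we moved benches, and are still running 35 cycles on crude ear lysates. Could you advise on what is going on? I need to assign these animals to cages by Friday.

The band in your water lane points to contamination, probably old PCR product picked up in the bench move. The strong bands are probably true hemizygotes, but please retest before assigning cages.

Today, clean the bench and pipettes with 10% bleach, rinse, and set up away from gels with filter tips, fresh water and fresh primers. Run several water blanks plus known positive and B6J samples at 30 cycles, repeating the blanks at 35. Compare your open mix with an unopened tube, and send us the lot number if both give positive blanks.

Once the controls are clean, rerun all 34 at 30 cycles. If weak bands persist, the lysates are probably contaminated, so take new clips with clean tools and fresh buffer. Any pups unresolved on Friday can be ear-marked and housed by sex.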